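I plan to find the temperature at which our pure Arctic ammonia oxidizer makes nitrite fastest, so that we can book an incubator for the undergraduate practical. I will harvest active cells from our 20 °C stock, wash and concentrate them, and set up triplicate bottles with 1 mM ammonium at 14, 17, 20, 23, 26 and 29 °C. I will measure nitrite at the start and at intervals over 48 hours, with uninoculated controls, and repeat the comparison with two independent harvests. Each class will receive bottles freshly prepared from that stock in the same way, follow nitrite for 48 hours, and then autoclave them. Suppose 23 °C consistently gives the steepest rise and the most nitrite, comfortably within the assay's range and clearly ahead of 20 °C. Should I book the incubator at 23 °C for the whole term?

The temperature at which cells work fastest for two days can be higher than the temperature at which they can live indefinitely. Enzymes speed up with warmth immediately, while heat damage may take several generations to show. Concentrated cells of a slow-growing Arctic organism could therefore make nitrite briskly at 23 °C and still decline if they were subcultured there for weeks.

Will any of your cells spend weeks there? The incubator will run all term, but each set of bottles comes fresh from the 20 °C stock, stays for 48 hours and is autoclaved. Damage cannot accumulate from one class to the next. Any harm that develops within those 48 hours is already included in your time course, and 23 °C still gives both the steepest rise and the most nitrite. Your trial reproduces the practical, including the washing and the temperature shift, so a longer growth experiment would not help with this booking.

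It is also hard to see how the ranking could be a measurement error. The uninoculated bottles would reveal nitrite appearing without cells, and a pure culture has no nitrite oxidizers to remove the product at some temperatures. The readings are within the assay's range. Running out of ammonium would tend to bring the final values together, whereas you have a clear lead supported by the slopes. Triplicates and agreement between independent harvests make an unusually dense bottle or a lucky batch unlikely.

With steps of three degrees, the true peak might lie a degree or two to either side of 23 °C. Locating it more exactly would make little difference to students who need a strong, reproducible rise, and you would already have shown that this setting provides one.

Given those results, I would book the incubator at 23 °C for the whole term with confidence. Keep the stock at 20 °C as you intend, since that is the history of the cells you tested.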